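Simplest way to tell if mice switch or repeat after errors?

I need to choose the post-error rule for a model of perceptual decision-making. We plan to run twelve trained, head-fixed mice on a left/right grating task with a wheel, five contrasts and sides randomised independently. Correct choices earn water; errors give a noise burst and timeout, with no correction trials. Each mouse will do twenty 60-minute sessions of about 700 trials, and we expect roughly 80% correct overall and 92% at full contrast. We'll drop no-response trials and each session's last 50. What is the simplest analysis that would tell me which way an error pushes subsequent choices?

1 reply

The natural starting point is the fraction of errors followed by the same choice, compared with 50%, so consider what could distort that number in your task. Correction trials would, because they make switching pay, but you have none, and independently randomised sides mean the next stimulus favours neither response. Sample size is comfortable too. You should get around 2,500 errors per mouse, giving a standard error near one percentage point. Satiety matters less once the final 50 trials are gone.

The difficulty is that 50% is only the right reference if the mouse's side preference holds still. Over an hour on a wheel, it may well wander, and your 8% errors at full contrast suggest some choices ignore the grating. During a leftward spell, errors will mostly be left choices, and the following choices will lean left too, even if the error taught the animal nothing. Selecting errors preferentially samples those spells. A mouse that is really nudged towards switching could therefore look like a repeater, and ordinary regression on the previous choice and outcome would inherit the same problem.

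Can we assume those spells come on gradually enough to subtract as drift? Nothing in the design ensures it. A mouse could abandon the grating mid-session, choose left for a short run and then recover, escaping both your trimming and a smooth correction. Its errors during that run would also say little about how an attentive animal responds to feedback.

So I would separate the two kinds of trial first, using a hidden Markov model with a logistic choice rule in each state, known as a GLM-HMM. Let held-out likelihood decide the number of states, and identify engagement by good accuracy on easy gratings. Then estimate the effect of previous errors on engaged choices, controlling for the stimulus and previous wins, with an interval across mice. That estimate should set your rule, even if the pooled one has the opposite sign.

As checks, confirm that repetition no longer climbs over consecutive errors in the engaged trials, and that the same procedure does not produce your effect in simulated state-switching mice with no post-error rule.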